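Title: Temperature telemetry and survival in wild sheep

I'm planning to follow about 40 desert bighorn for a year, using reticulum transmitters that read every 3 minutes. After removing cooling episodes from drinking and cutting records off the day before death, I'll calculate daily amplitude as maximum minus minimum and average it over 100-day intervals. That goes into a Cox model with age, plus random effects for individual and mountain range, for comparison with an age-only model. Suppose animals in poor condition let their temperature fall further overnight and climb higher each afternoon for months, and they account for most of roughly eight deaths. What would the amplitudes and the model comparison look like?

A maximum minus a minimum rests on two readings, so stray values could inflate it. But to create an association, those errors would have to recur for months mainly in the animals that die. You remove drinking episodes, and a single 3°C spike adds only 0.03°C to a 100-day mean. The sustained widening you describe would also show up in a standard deviation or percentile range.

Season could matter more, since a record ending in summer might show larger swings than one extending into autumn, regardless of condition. Shared weather largely cancels if the Cox model runs on calendar time, with amplitude as a time-varying covariate. Just ensure that each dying animal and the survivors it is compared with are averaged over the same preceding dates.

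I would expect clearly larger amplitudes in the poor-condition animals across successive intervals. For illustration, an extra 0.4°C at each end would turn a 1°C amplitude into 1.8°C. The hazard ratio for amplitude should exceed one, and that model should fit better than age alone, probably with a lower AIC, unless the poor-condition animals are simply the oldest. With eight deaths, the effect size and random effects will be imprecise, but the association would reflect real physiology.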